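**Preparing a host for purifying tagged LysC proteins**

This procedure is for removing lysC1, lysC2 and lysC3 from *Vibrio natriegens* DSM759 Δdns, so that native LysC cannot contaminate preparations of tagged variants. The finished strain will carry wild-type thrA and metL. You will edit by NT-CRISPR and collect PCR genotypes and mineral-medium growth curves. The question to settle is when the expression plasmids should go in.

ThrA and MetL both remain, and both are active aspartate kinases. Trouble arises when a deletion removes the last active kinase or the last Asd: on limited evidence from this background, no mutants are recovered even with added diaminopimelate (DAP). Here every intermediate, and the final strain, still makes its own DAP, so the ordinary order applies.

1. Confirm that thrA and metL are intact in your starting stock, because they will supply all the remaining kinase activity.
2. Delete the three lysC genes in successive rounds on your normal editing media. No DAP or complementing copy is needed, since the pathway stays open.
3. Check each locus by diagnostic PCR before the next round, because surviving selection doesn't prove that a colony carries the deletion.
4. Cure the editing plasmid and freeze the strain, so that all variants share one host.
5. Record its growth in mineral medium as a baseline for later cultures. The triple mutant grows unsupplemented.
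6. Introduce the tagged LysC plasmids last, as usual, since the host doesn't depend on them.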